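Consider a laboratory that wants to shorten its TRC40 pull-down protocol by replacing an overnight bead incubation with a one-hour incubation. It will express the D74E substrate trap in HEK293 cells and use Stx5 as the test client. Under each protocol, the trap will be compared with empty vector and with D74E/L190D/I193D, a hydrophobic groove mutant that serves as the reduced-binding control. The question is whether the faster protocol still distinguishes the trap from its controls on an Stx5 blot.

Normalize the Stx5 signal to recovered bait before comparing the trap with the mutant, since a shorter incubation may capture less TRC40. Divide each preparation of detergent-free cytosol between the two protocols, run the eluates on one gel, and subtract the corresponding empty-vector signal before normalizing. The faster protocol passes if the trap reproducibly recovers Stx5 well above background and the mutant recovers clearly less.

A lone charged mutant is inadequate when a protein continues to bind it and that persistence is taken to exclude the groove. Golgin-84 is such a protein, as it binds the aspartate variant about normally but binds the corresponding lysine variant much less well. Any partner retained in this way should be examined with both variants beside the parent.

Stx5, however, is a client whose binding the aspartates are known to reduce. The mutant thus supplies exactly the contrast that this validation requires, and there is no retained partner to classify. The laboratory should compare the two incubation times using the three constructs already planned.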